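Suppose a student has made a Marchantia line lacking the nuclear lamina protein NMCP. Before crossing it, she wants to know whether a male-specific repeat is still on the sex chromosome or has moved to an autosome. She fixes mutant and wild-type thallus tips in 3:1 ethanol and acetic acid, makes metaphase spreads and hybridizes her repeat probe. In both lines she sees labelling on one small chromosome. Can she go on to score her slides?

A FISH signal depends on the probe reaching denatured DNA, so it reflects sample preparation as well as the presence of the target. That becomes a concern when you compare formaldehyde-fixed nuclei, because a concentration that suits wild type can leave a lamina mutant blank, even at an abundant repeat. Crosslinking may be responsible, although that explanation is untested. For sorted nuclei from these plants, you would start at 0.1% and check detection in each genotype.

Now look at what went into her tubes. Ethanol and acetic acid fix by precipitation, and her tissue never met formaldehyde. She has no concentration to lower. Indeed, spreads like hers are what you would use to check that a blank mutant still carries the target.

So she should score as usual. She picks complete, well-separated metaphases, identifies the sex chromosome by its size and DAPI appearance, and records which chromosome carries the label. If it is consistently the sex chromosome in both lines, she can report no detectable movement of the repeat to an autosome.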